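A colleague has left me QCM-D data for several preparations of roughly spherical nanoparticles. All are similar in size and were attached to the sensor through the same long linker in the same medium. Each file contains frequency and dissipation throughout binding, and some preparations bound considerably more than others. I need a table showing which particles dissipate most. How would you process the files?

Tabulate the prefactor of a power law fitted to each binding curve. The familiar quantity ΔD/|Δf| is unsuitable because tethered particles remain hydrodynamically coupled even when far apart. Frequency shift scales with coverage and dissipation with about coverage^0.85, so their quotient rises around 40% for each tenfold drop in binding. Extrapolating it linearly to zero works for directly adsorbed particles, but here the answer changes with the fitting window.

Choose the same overtone and normalization throughout, and subtract the readings just before binding. Discard the noisy beginning, bin the remainder by |Δf|, and inspect ΔD against |Δf| on logarithmic axes. If the slopes are all near 0.85, calculate a as the geometric mean of ΔD/|Δf|^0.85. Check that it stays constant across a range common to all files, then list it with the exponent, units and range. Where slopes differ, list ΔD at one shared |Δf|.

Support is strongest for radii of 25–100 nm, frequencies near 35 MHz and gaps above roughly 10 nm. Elsewhere, let your measured slopes decide the shared exponent.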